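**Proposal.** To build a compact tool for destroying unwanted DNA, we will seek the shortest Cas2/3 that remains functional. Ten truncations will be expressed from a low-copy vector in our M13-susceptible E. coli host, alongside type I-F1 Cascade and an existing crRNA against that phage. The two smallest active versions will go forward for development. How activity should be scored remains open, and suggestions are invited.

**Review.** You will be removing pieces until something fails, which works only if nothing else can keep the readout going. Where a backup exists, even an essential piece looks expendable. In immune cell cultures, for example, some adjuvants halt T cells through both nitric oxide and a prostaglandin. Shutting off the first barely helps while the second is still being made.

The convenient readout for your strains, M13 plaque reduction, has just such a backup. Cascade can suppress this phage with no Cas2/3 at all. Every truncation might pass, and you would advance the two shortest even if neither could degrade anything.

Protection equal to full-length protein therefore cannot qualify a construct. Challenge the strains by transformation, using a multicopy plasmid with the protospacer and PAM and, separately, a non-target control. Determine the ratio of control to target colonies per microgram in three or more independent experiments. Since Cascade itself partly excludes the plasmid, place each truncation between a Cascade-only baseline and the full-length reference, and advance only those clearly above baseline. Confirm the finalists with purified proteins, looking for ATP-dependent degradation that spares non-target DNA.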